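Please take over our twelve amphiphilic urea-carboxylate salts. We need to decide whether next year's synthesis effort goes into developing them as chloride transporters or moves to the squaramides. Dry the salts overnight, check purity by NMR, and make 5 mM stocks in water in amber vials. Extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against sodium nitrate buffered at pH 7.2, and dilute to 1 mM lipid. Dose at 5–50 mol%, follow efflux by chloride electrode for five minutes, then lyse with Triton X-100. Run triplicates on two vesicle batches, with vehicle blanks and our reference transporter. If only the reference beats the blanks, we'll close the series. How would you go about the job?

Since a negative result would close the series, I need to know whether an active compound could look inactive here. The reference transporter shows that the vesicles and electrode work, and Triton establishes the total chloride. Nitrate is usually an easy exchange partner, so it is unlikely to limit transport. Detergent-like leakage at high loading would produce false positives, which cannot explain a flat result.

At pH 7.2 the carboxylates will be mostly charged, which may weaken chloride binding and hinder membrane crossing. However, that would be a real shortcoming under relevant conditions, so I would keep the pH. Likewise, five minutes at up to 50 mol% is a generous test for a useful carrier.

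The aqueous stocks trouble me more. Each molecule combines a urea donor, a carboxylate acceptor and a hydrophobic portion, so it is well equipped to associate with its neighbours. At 5 mM in water, these salts may form aggregates even if the liquid looks clear. Simple micelles would probably release monomers quickly on dilution, but tightly packed assemblies or fine precipitates might deliver little to the bilayer within five minutes. Neither NMR purity nor a structurally different reference would rule that out, and all twelve could share the problem. The top dose also adds roughly a tenth of the sample volume as water, although matched blanks should account for that.

I would run the plan with one addition: dose each salt from a DMSO stock too, at about 50 mM where solubility allows, keeping the solvent near or below 1% and matching it in the blanks and reference. Results with aqueous stocks differ between labs, so I am unsure whether aggregation will actually mask activity, but the risk is credible and cheap to test before redirecting a year of synthesis. If both routes stay at blank levels, I would move to the squaramides with reasonable confidence.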